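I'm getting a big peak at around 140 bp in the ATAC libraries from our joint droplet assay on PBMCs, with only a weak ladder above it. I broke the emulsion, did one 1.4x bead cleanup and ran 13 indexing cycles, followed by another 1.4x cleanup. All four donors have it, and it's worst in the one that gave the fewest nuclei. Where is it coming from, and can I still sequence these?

It's most likely primer dimer, formed when leftover barcoding oligos reach the indexing PCR, and you can probably sequence after removing it. At 140 bp there is room for the adapters and almost no insert. A single 1.4x cleanup lets some long oligos and dimers through, and they compete best when template is scarce, which fits your worst donor.

Free Tn5 adapters carried into the droplets can give a similar product, which an extra nuclei wash should reduce. Overtagmentation is less likely, as it gives a broader hump nearer 180 to 220 bp. If you see that after cleanup, halve the Tn5.

To rescue the libraries, bring each to 50 µl, do a 1.0x cleanup and rerun the trace, repeating if necessary. Try half of your best library first, since you'll lose some short nucleosome-free fragments. If the peak persists, gel select about 180 to 1,000 bp. Add three or four PCR cycles only if yield is too low, and only once the dimer is gone.

Aim for dimer below about 1% by molarity, because it clusters preferentially, and clean each donor separately before pooling. The ladder may just look weak because the peak sets the scale, but cleanup cannot restore lost complexity. Sequence around 5,000 read pairs per nucleus first, and check TSS enrichment, duplication and unique fragments per cell. The donor with the fewest nuclei is the likeliest to need repeating.

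Next time, treat the recovered product with exonuclease I for 30 minutes at 37°C, provided everything you need in that fraction is double stranded. Follow with two 1.2x cleanups, since the enzyme won't remove dimers already formed. Set the indexing cycles by a side qPCR, stopping at a third of maximum fluorescence. To locate the source, carry a barcoding mix without nuclei or Tn5 through indexing. A 140 bp peak there implicates the primers, while a clean result points towards Tn5 adapter carryover.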